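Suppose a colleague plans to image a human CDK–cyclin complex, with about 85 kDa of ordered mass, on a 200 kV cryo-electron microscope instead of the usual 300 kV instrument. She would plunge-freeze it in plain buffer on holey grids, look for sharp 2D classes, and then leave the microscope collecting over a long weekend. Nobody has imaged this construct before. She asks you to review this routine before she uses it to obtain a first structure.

The routine needs a 3D check. At any voltage, sharp classes can conceal missing views that smear the map. Extreme preferred orientation is known in truncated CDK11B–cyclin L2–SAP30BP, so it is a risk for her complex. She should first refine particles from at least 500 movies and inspect angular coverage. If views are missing, she can freeze with and without 200 µM of the 21-residue "cryo-peptide" published for that complex, although its own contribution is unproven. She should give the weekend only to grids whose views fill Fourier space.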